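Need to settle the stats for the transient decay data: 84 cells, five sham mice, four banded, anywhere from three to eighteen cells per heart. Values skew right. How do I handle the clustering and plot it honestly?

Fit a linear mixed model to the log of the decay values, with surgery as a fixed effect and mouse as a random intercept. The log handles the skew, and the model accounts for clustering and unequal cell counts. Use one value per cell and keep the three-cell heart.

In R, load lmerTest and fit `lmer(log(tau) ~ group + (1 | mouse), data = d)`, with unique mouse IDs. Use Kenward-Roger degrees of freedom, since you have only nine animals, and check the residuals. Exponentiate the group effect and its 95% confidence interval to report a ratio of geometric means.

As a check, run a Welch t test on the nine per-mouse means of the logged values. That is also my fallback if the fit is singular. If the two disagree, see whether one heart drives the result and report both.

Plot cells as small, faint dots clustered by mouse on a log axis, overlay each mouse's geometric mean as a large symbol, and add the model's group estimates with confidence intervals. Give both cell and mouse counts in the legend. With five versus four animals, a wide interval spanning a ratio of one means the result is inconclusive, so avoid calling decay unchanged.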